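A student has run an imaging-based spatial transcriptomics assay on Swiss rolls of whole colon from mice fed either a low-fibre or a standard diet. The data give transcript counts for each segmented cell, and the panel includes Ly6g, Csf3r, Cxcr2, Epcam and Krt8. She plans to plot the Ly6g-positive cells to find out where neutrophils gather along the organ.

Define neutrophils as cells expressing Csf3r and Cxcr2 without Epcam or Krt8.

Question 1: What would plotting Ly6g alone suggest?
Answer: It would suggest a false distal hotspot. Distal colonocytes express Ly6g strongly without inflammation, while proximal epithelium expresses little or none.

Question 2: Must cells containing both Ly6g and Epcam be segmentation errors?
Answer: No, a single colonocyte can express both. Few strains have been examined, so she should check her standard-diet mice.

Question 3: Would Ly6G antibody staining confirm neutrophils?
Answer: No, these colonocytes also make the protein. Confirmation requires an independent marker, such as elastase, with epithelium excluded.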